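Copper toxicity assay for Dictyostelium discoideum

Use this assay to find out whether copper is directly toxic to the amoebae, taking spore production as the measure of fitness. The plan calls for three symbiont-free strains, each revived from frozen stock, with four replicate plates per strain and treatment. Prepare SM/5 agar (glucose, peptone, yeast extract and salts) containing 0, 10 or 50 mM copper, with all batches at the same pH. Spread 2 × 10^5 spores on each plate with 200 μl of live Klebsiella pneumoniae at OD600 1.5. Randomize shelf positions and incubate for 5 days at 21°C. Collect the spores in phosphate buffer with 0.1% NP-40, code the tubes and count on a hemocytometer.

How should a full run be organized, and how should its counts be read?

I first ask what has to happen before a spore is counted. The small Klebsiella inoculum must grow into a lawn, and the amoebae must eat it, multiply and fruit. Copper reaches both organisms. These doses are about 640 and 3,200 mg/L, while enteric bacteria are typically inhibited at several millimolar even in rich media. Peptone binds some copper, but I would expect a poor or absent lawn at 10 mM and essentially none at 50 mM. Starvation alone could then abolish the yield.

I also wonder about precipitation when the pH is matched. It would make the dissolved dose uncertain, but I cannot rely on it to rescue the lawn.

As written, the run has 36 plates, and I expect abundant spores without copper and few or none with it. Those counts would show that copper harms the whole culture, without establishing direct toxicity. Counts at or below 2 × 10^5 could simply be leftover inoculum.

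I would first confirm that the units were not meant to be mg/L, then pilot roughly 0.1 to 10 mM with bacteria-only plates. For the full run, I would supply equal, ample amounts of pregrown, washed, heat-killed Klebsiella, after confirming that this supports fruiting, and keep the three strains, four plates, randomization and coded counts. I would express yield relative to each strain's copper-free control. A decline with food held constant would support direct toxicity, particularly if washed amoebae exposed without bacteria also lose viability. A decline only on growing lawns would point to food shortage.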